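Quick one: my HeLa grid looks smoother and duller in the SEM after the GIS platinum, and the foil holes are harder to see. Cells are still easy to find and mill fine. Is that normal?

Yes, that's normal. The GIS lays down a fairly thick organometallic layer that rounds off fine texture and partly hides the foil holes. It is rich in carbon and conducts poorly compared with sputtered platinum, so a smooth, dull surface is expected.

Since your cells are easy to find and mill well, keep the same deposition time and carry on. If you use the holes for fluorescence correlation, just take an SEM overview before coating next time.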